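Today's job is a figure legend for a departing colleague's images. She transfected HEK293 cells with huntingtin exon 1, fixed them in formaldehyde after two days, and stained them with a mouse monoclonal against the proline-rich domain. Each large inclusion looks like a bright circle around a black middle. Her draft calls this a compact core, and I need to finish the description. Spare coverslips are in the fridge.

Every circle here comes from a single clone. Another antibody against that same domain might light up the middles, so I can't infer compactness yet. I'll look up her epitope, then stain spare coverslips with her antibody and a non-mouse one against the pure proline repeats, skipping retrieval. If profiles across the same inclusions show one channel filling the other's circle, IgG can get in, and the legend should describe differing epitope availability. If the middles stay black, I'll try further clones and leave the cause open.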